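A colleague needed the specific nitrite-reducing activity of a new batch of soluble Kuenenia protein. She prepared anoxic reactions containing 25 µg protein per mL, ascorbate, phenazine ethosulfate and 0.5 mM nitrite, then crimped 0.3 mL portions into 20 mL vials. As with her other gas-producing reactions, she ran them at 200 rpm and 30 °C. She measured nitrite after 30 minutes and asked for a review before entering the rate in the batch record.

She should repeat the assay with stationary vials. Her large headspace is useful, probably because it takes up inhibitory NO, but agitation has been observed to reduce activity, so her figure may be low. Such shallow liquid should release NO by diffusion anyway. Thirty minutes also removes only a small share of the nitrite. She should keep the dilution, sample over two to four hours in darkness, and fit the linear decline. Because the shaking penalty is not widely established, she could run both conditions together with enzyme-free blanks, returning to the shaker only if it gives higher corrected rates.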